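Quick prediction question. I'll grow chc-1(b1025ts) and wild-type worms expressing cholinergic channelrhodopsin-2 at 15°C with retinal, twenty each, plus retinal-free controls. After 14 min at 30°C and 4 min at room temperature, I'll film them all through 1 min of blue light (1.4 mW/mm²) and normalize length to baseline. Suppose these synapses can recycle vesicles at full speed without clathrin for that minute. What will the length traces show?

Body length reports muscle contraction, so I'm watching whether acetylcholine release stays high enough to hold the worm short. If recycling runs at full speed without clathrin, the mutant has no supply problem during that minute.

Could something else separate the strains? Heat or clathrin loss might alter muscle responsiveness or resting length, but both strains get the same brief warming, and normalization handles baseline size. I wouldn't expect a large muscle defect from such a short shift. Blue light can provoke movement by itself, but the retinal-free animals will reveal that, and it shouldn't produce sustained shortening.

What if recycling did need clathrin? I'd expect contraction to fade as vesicles ran down, although spare transmission capacity or recovery of the mutant protein during the four minutes at room temperature could hide that. This limits what matching traces would prove, but doesn't change the prediction under your assumption.

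I expect both retinal-fed strains to shorten within about a second, to roughly 85–90% of baseline, and stay contracted through the minute with largely overlapping traces. Any modest sag should be shared, with no extra relaxation in chc-1. Both should re-lengthen after the light goes off, while retinal-free controls stay near 100%.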